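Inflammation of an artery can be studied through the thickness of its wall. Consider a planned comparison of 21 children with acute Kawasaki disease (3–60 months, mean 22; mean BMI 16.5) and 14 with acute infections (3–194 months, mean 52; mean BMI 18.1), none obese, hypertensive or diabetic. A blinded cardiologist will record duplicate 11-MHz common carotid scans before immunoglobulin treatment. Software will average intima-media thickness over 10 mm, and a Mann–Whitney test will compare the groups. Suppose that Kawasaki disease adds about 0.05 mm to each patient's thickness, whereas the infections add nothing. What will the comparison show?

The measurement itself should add little bias. Gel and diagnostic ultrasound do not thicken the wall, light probe pressure scarcely affects the artery, and scanning precedes any effect of immunoglobulin. Although 0.05 mm is below the axial resolution at 11 MHz, averaging boundary positions along 10 mm can detect smaller shifts than that resolution suggests.

The main concern is that controls average 30 months older and have a higher BMI. Both would tend to thicken their walls, concealing some of the disease effect. Cancelling it would require growth of about 0.02 mm per year. Childhood intima-media thickness changes much more slowly, at roughly 0.003 to 0.007 mm per year, giving an offset near 0.01 to 0.02 mm. A BMI difference of 1.6 in non-obese children should add little beyond age.

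The Kawasaki group should therefore show thicker walls, by roughly 0.04 mm, with the mismatch slightly reducing the difference. Assuming a within-group standard deviation of 0.04 to 0.05 mm, the Mann–Whitney test is more likely than not to reach significance, though a miss remains quite possible with 21 and 14 children. An age-adjusted estimate should lie closer to 0.05 mm.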